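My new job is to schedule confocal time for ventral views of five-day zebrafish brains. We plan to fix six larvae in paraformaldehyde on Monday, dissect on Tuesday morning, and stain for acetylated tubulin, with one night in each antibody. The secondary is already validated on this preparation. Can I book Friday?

Background staining would be the usual worry, but the secondary has been validated on these preparations.

What catches my eye is a manual step repeated for every specimen, which can swallow a schedule once numbers grow. At roughly five minutes each, a hundred brains take over eight hours. For that many, I'd fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the intact brains free, accepting poorer bright-field detail and the loss of some antigens.

But I have six, which is half an hour's work, and for so few, paraformaldehyde and forceps are the preferred method. I'll dissect and block on Tuesday, apply primary that night and secondary on Wednesday night, wash and mount on Thursday, and book Friday.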